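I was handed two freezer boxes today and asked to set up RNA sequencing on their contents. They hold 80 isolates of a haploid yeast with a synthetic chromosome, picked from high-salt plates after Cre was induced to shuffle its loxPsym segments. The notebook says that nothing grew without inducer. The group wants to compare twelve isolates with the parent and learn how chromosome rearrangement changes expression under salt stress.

The comparison assumes that my twelve isolates are rearranged, and the only support is an empty plate. That plate ties growth to induction. It says nothing about how many induced survivors kept their original chromosome. Recombination is costly, so cells with broken Cre, or mothers if expression is daughter-specific, have a head start. Why they would tolerate stress only after induction is unknown, but more than half of these tubes could be unrearranged. I would then be attributing their expression to changes they do not have. That proportion is a weakly supported guess, so genotyping comes first.

I will draw tubes at random and amplify across loxPsym sites, which catches inversions as well as deletions. The share with changes is p. I will sequence some apparent negatives and use split reads and depth to get q, the share of them that are rearranged after all. My estimate is p + (1 − p)q, recorded with counts and uncertainty. Only confirmed isolates enter the rearranged RNA group.

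If I come up short, I will reselect with a Cre reporter. It needs a promoter and start codon followed by inverted wild-type loxP sites enclosing convergent URA3 and LEU2, neither with its own start. Those sites ignore loxPsym, and a flip converts Ura+ to Leu+. I will time induction by measuring switching against survival, then demand growth without leucine on the lowest salt concentration that blocks the parent. The few colonies should be much richer in rearrangements, though I must still genotype them.

Linking a change to tolerance takes more work. I will backcross to wild type, track synthetic segments with PCR tags, look for junctions recurring in independent isolates, and reconstruct the best candidate in the parent. In the RNA data, I will look beside junctions first, since an inversion can lower expression by separating a gene from its 3′ untranslated region.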